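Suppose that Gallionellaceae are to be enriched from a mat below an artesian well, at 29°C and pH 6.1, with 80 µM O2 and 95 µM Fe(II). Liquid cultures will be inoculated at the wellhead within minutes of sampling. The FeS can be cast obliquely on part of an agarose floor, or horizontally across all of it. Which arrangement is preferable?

Deterioration of the sample in transit can be dismissed, because inoculation is immediate. The journey that matters takes place inside the tube. A population that turns a dissolved substrate into a heavy solid is liable to sediment with it, and must then live on whatever surface receives it.

With horizontal casting, that surface is entirely FeS, where oxygen is all but exhausted. Oxide-laden cells probably become oxygen-starved there, and the worker is left with a weaker enrichment that is harder to purify.

Oblique casting is preferable because it preserves an FeS-free shelf. On 1–2 mL of set 0.5% agarose, 0.5–0.8 mL of FeS agarose is allowed to solidify at 45°. The 4 mL overlay is matched to the well's major ions, and the headspace is left as air. Uninoculated tubes are then followed for two weeks, with plug size or liquid depth adjusted if the shelf is far from 80 µM O2 and 95 µM Fe(II).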